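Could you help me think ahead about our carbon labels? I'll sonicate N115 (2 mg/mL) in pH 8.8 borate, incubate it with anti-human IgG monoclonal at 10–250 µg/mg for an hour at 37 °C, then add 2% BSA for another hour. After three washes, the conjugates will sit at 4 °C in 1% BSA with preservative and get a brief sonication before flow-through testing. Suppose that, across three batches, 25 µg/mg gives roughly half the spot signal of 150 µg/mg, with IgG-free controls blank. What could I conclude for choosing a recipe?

Carbon black adsorbs protein passively, so antibody takes up part of the surface and BSA fills the rest. Sparsely coated particles could clump, but your block supplies roughly ten times the carbon's mass in albumin, and storage in BSA followed by sonication should keep both preparations dispersed.

The weaker signal at 25 µg/mg therefore most likely reflects fewer active binding sites per particle. With three consistent batches and blank controls, choose 150 over 25 µg/mg for signal strength, at the cost of six times the antibody for about twice the response. Then use the rest of your series to find the lowest loading that reaches the plateau, which may lie below 150.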